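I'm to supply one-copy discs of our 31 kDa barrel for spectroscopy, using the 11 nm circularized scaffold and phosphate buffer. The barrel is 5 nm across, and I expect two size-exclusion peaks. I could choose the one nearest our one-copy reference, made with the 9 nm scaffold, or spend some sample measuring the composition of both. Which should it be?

Matching the reference is cheaper, but it treats equal mobility as equal contents. Particles that differ in two offsetting ways can arrive together, and I'd see only the one I was looking for. Plant engineers meet this when a native leaf compound leaves a gas chromatograph almost with taxadiene, their intended product, and is counted as yield.

What could offset what here? My belt is longer than the reference's, but encloses only about 9 nm of bilayer. Two barrels would stretch that into an oval, the second probably expelling some 65 lipids. That could make a compact particle, and I would hand over pairs labelled as singles.

Geometry only suggests it, but for this channel the order is known: two-copy 11 nm discs elute after one-copy ones, roughly with the 9 nm reference. So I'll measure both peaks, unpooled. I'll count barrels in cryo-EM class averages and run calibrated gels. The pool I deliver, presumably the earlier one, should have a channel-to-scaffold molar ratio near 0.5.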